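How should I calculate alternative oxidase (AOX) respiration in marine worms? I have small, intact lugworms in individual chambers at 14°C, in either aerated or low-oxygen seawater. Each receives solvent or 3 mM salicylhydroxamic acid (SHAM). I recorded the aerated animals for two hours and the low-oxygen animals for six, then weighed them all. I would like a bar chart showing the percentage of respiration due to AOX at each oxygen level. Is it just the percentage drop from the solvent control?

That percentage is unreliable, because SHAM can add oxygen consumption as well as remove it. Unstressed animals on a high dose may respire at twice their control rate or more, while hypoxic ones may show a steep fall. Your chart could therefore suggest that hypoxia switches AOX on when it really shows a side effect fading. Cyanide (KCN) by itself can behave similarly.

The comparison to rely on has cyanide on both sides: **rate(KCN) − rate(KCN + SHAM)**.

To get it, start with a dose series of SHAM, both by itself and over KCN. Settle on the lowest concentration beyond which cyanide-resistant respiration stops falling. Published experience is mixed, and lugworms may not be stimulated at all, so see what the SHAM-only chambers do.

Then repeat the experiment with solvent, SHAM, KCN and both inhibitors at each oxygen level, allowing about ten worms per group. Equalize solvent and pH, and use one exposure time. At present, you cannot separate low oxygen from four extra hours in the drug. Include worm-free blanks for all treatments, although they won't capture reactions that need tissue.

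Analyze the rates with a drug-by-oxygen interaction, adjusting for worm mass and day. Chart the difference above as apparent AOX capacity, and don't be alarmed if it exceeds the control rate. Beside it, show the residual rate with both inhibitors and each single drug's signed change from its own control.

Drop percentages entirely if either inhibitor increases uptake or their individual reductions sum to far more than 100%. No change with SHAM is also ambiguous, since opposing effects can cancel. Follow up any rise with catalase to test for peroxide, and examine touch responses and lipid or protein oxidation.

Finally, capacity assumes that SHAM is specific, which a second AOX inhibitor would help establish. The share used by undrugged worms requires oxygen isotope discrimination.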